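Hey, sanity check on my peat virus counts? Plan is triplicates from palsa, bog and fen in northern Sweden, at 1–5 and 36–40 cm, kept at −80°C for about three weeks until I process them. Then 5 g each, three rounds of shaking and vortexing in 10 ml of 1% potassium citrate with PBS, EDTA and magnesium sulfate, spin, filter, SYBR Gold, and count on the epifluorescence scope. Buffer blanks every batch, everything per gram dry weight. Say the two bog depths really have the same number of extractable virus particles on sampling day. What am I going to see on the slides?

Freezing is the step that could split two equal samples, through burst particles or viruses released from damaged cells. But decay and production essentially stop at −80°C, so what matters is one freeze-thaw, and SYBR Gold counts particles whether or not they remain infectious. To create a twofold gap, one depth would have to lose half its particles relative to the other. Some loss is plausible, but that much difference between two wet bog peats is less likely.

Your buffer should also last. Thirty millilitres supplies roughly 1 mmol of citrate, against perhaps a few tenths of a millimole of exchangeable acidity in roughly 0.3–0.7 g of dry peat. Assuming roughly 10⁸–10⁹ particles per dry gram, you'd have around 10⁶–10⁷ per ml, enough to count after dilution. That dilution also helps with humic haze, which your blanks won't show and which may be worse at depth, so check that counts scale across two dilutions.

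You should see small green dots at both depths and broadly similar counts per gram dry weight, perhaps both somewhat below fresh values. The deep slides may look hazier and more crowded if their 5 g contains more solids, but your dry-weight correction handles the crowding.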